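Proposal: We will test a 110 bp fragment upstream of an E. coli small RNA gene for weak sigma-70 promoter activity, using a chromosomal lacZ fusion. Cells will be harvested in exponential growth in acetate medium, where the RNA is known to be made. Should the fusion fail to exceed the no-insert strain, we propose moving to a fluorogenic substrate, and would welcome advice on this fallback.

Review: Many reviewers would ask whether the gene is switched on, but your harvest conditions answer that. My concern is that success means beating a control assumed to be idle. If it generates signal itself, an active sample may have nothing extra to show. Electrophysiologists face this when zinc chelators in the bath activate the Hv1 proton channel and conceal activation by albumin, probably because both encourage the same channel state.

Here the busy control would be the no-insert strain. Its expression can exceed the background left after a fragment goes in, perhaps because insertion disrupts an accidental promoter at the junction. Your promoter could replace the lost signal exactly, and you would abandon the right fragment. Neither a brighter substrate nor more cultures would separate equal amounts of enzyme.

Please describe a flat result as unresolved, and make the fallback a matched baseline. Map the start site by primer extension, then change the −10 element's adenine at −11 to thymine without altering length or junctions. Run intact, mutant and no-insert strains together, scoring intact minus mutant. If the promoter is real, expression should fall, and any corresponding in vitro transcript should disappear with the mutation.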